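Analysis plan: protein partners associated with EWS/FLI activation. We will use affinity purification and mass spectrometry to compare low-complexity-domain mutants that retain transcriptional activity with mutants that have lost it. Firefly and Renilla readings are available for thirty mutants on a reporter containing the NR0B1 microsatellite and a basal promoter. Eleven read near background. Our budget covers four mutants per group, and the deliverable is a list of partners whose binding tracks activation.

Group assignment will wait for a second reporter. A mutant that is nearly silent on an isolated repeat can match wild type on the native promoter and retain partial endogenous activity. Placing it in the inactive group could hide the partners we seek. The evidence for this discrepancy is narrow, so we will measure its frequency in our panel.

1. Test all thirty mutants on both the existing reporter and about 1.6 kb of native NR0B1 promoter, with repeat-free counterparts. Include wild type, empty vector and an EWS-domain deletion at comparable protein levels.

2. Calculate F as firefly/Renilla relative to empty vector, then (F_mutant − 1)/(F_wild-type − 1), separately for each reporter. Define the inactive range from deletion replicates.

3. Draw the active group from mutants working on both designs and the inactive group from those failing both. Keep context-dependent mutants out of this contrast.

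4. Before mass spectrometry, deplete endogenous EWS/FLI, express each selected mutant and sequence RNA. Compare the fraction of targets rescued, and the size and direction of changes, with wild-type rescue. Replace any supposed negative that rescues substantially.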